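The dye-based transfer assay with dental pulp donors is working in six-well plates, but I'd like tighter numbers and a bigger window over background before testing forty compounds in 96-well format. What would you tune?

I'd first check how much of your window is real transfer. Assuming you use MitoTracker or similar, dye can reach recipients without mitochondria, and compounds affecting membrane potential or efflux could become false hits. Compare co-culture with 0.4 µm inserts and 0.1 µm filtered medium from stained donors. Substantial signal from that medium, or faint staining of whole recipient networks, indicates leakage.

If you stain on the day of mixing, move it a day earlier, since donors keep releasing dye after rinsing. Titrate from 25 to 100 nM, wash extensively, rest attached donors in dye-free medium for about 24 hours and rewash at harvest. Your cells may need a different interval, so settle on one that leaves those controls near baseline and donors bright, then keep it constant. Confirm every hit with a lentiviral mito-GFP donor pool and CellTrace Violet recipients, scored for internal puncta by imaging, or screen that way if leakage persists. Percentages will probably fall, but so will background.

Start around 10,000 total cells per well, testing donor ratios of 1:2, 1:1 and 2:1 at 6 and 24 hours. For tighter numbers, use one banked passage, fill edge wells with PBS and let plates settle for 20 minutes before incubation. Score about 2,000 recipients per well.

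Run compounds in randomized triplicates on three days, with DMSO matched at 0.1% and counts of both populations to catch toxicity. Include six vehicle and six inhibited wells per plate, trying cytochalasin B for the latter. Aim for a Z′ near 0.5. If transfer is too rare for that, forty compounds are manageable in 24-well plates.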